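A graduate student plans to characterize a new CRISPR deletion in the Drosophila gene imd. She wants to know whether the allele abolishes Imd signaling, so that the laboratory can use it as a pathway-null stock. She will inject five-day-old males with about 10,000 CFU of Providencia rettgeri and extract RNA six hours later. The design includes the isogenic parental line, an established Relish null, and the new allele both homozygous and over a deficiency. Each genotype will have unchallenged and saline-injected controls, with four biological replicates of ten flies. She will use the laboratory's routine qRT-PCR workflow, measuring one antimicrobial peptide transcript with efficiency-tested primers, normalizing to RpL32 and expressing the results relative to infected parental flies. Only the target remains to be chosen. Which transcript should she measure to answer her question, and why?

An antimicrobial peptide transcript reports on every pathway that feeds its promoter. That matters here because the needle wounds the fly, and a live Providencia infection can activate Toll as well as Imd. To call an allele null, the student needs a transcript that rises steeply with Imd signaling and has little other way of rising.

Consider what the candidates would show in a true null. Drosomycin is driven largely by Toll, so it could still be induced and make the allele look functional. Metchnikowin responds to both pathways, and the attacins and cecropins can also receive some Toll input. A remaining signal from any of these would be hard to assign. Diptericin A depends very heavily on Relish and is strongly induced by six hours, leaving a wide range in which to see a weak allele's residual activity.

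Could Diptericin be low for the wrong reason? A poor inoculum or a primer mismatch in this background would show up in the infected parental flies. A second mutation on the edited chromosome is addressed by the deficiency. Diptericin does lie near imd, so a large deficiency might remove one copy, but a roughly twofold loss could not mimic the collapse expected of a null. Nor is poor bacterial control likely to hide signaling, because extra bacteria would supply more stimulus.

The subtler difficulty lies at the bottom of the scale. Diptericin A has no intron, so its primers amplify genomic DNA just as they do cDNA, however good their efficiency. That contribution is trivial in infected parental flies, but in mutants it could create a false floor that conceals weak induction and makes a leaky allele resemble the Relish null.

She should therefore measure Diptericin A, using DNase-treated RNA and checking controls without reverse transcriptase. If the allele abolishes signaling, both the homozygotes and the flies carrying it over the deficiency should sit with the Relish null, with essentially no rise above their saline controls. Reproducible induction above that level would indicate residual function, even at a few percent of the parental response. With the controls she already has, she can be quite confident in either reading for this systemic challenge.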